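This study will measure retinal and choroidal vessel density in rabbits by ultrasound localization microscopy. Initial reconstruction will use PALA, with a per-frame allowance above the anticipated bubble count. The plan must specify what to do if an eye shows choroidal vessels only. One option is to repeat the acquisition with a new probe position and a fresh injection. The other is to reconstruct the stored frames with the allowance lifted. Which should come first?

The stored frames will be reconstructed first. A detection cap can erase a vascular layer despite exceeding the expected bubble count, as PALA at 200 per frame does to the rabbit retina. A new acquisition would pass through the same cap while also changing the plane and bubble supply, leaving the cause unresolved.

The analyst will remove the cap, hold every other setting fixed, and record detections per frame. The retinal region will be compared with the vitreous, which has no vessels. Coherent vessels emerging above that background will establish that the cap concealed them.

Uncapped PALA yields too many false localizations to supply density values. These will come from a complete eye pipeline that resolves both beds with low background, with its registration, clutter filtering, denoising, localization and tracking adopted together and unaltered.

Eyes whose retina remains absent will be reviewed for filtering, imaging plane, sensitivity and true perfusion. Eyes whose retina returns will be measured once the processing has been corrected.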